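A panel of surface markers is used to sort out type 2 dendritic cells, which capture foreign protein and activate T cells. In mouse marrow grown with the factor FLT3L, it also collects precursors that capture avidly but activate poorly. The sorted cells therefore seem hungrier, and less stimulating, than true dendritic cells.

Growth conditions can thus supply a population that an identification rule was never built to reject.

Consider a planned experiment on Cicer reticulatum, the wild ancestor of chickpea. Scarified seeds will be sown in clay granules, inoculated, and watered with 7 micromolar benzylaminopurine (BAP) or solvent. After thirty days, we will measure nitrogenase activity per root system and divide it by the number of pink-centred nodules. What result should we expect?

The denominator rests on a rule borrowed from plants grown without added hormone. When such a rule admits inactive bystanders, numbers rise and average performance falls. The cytokinin BAP here stands where FLT3L stood, colour replaces the marker panel, and uninfected pseudonodules would be the precursors. If they turn pink, treated plants will appear to have more infected nodules than they do, each working less well. Reduced infection could be misread as impaired fixation.

In cultivated chickpea, mature BAP-induced pseudonodules can be pink inside and have peripheral vasculature without housing rhizobia, so neither trait proves infection. The evidence is limited, and the wild species needs its own check. Grow uninoculated BAP plants, inoculated solvent plants and uninoculated solvent controls for contamination. Section structures of every colour through the centre and stain with 0.05% toluidine blue at pH 4.4. Of these references, only the inoculated one should show large central cells filled with dark purple. Divide activity by the number of structures containing such cells.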